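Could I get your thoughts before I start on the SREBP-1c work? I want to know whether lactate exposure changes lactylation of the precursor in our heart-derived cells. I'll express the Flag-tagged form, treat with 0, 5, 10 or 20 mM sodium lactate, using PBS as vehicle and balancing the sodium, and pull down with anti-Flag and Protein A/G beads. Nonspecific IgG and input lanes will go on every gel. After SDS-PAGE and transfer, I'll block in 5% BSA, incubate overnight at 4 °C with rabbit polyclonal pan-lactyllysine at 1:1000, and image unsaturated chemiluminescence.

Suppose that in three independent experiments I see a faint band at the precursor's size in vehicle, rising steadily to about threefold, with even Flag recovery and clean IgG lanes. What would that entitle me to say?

Lactate enters these cells through monocarboxylate transporters and can feed lysine lactylation, but some becomes pyruvate and then acetyl-CoA. That makes it worth asking whether your antibody could be reporting acetylation. For that to explain the result, precursor acetylation would have to rise substantially and also be recognized well. Lactyllysine is bulkier and carries a hydroxyl group, and antibodies against it generally discriminate well against acetyllysine, so I think this is unlikely. Competition with lactyl and acetyl peptides would confirm that for your lot.

Next, some precursor is cleaved or degraded, and some stays in membranes during lysis. Even Flag recovery at the precursor's size rules out the simple explanation that you loaded more of it, although your result describes only the extracted, uncleaved pool. The beads can also carry binding partners that the IgG control would miss. One would have to co-migrate and carry most of the signal to mislead you, which is less likely than the enriched bait being the source, provided the band aligns with Flag. Antibody heavy and light chains run well below the roughly 125 kDa precursor.

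You could reasonably say that lactate dose-dependently increases lactylation of Flag-tagged SREBP-1c precursor in these cells, as detected by immunoprecipitation and pan-lactyllysine blotting, with about threefold more signal at 20 mM. The faint vehicle band makes that ratio approximate. It does not tell you the fraction modified, the sites, the functional consequence or whether endogenous protein behaves identically. Mass spectrometry would be the next step for assigning sites.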